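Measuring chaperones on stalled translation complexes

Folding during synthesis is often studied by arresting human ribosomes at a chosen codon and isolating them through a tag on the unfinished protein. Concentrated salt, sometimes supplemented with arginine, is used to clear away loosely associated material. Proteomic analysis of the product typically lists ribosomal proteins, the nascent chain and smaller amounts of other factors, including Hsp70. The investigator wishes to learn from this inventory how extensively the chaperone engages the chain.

It seems natural to regard the remaining Hsp70 as what survives of a larger chain-bound population. Yet a wash can generate binding sites too. Treatment with 500 mM KCl and 0.2 M arginine can detach most 40S subunits while peptidyl-tRNA stays on the 60S. Former intersubunit contacts may then become flexible enough to act as substrates. A signal of around one Hsp70 per five ribosomes could arise wholly in this way, so position must be established before quantity is interpreted.

1. Define the particle. Using intensity-based absolute quantification, compute occupancy = protein iBAQ / mean large-subunit iBAQ. The chain should be close to one. A shortage of small-subunit proteins, accompanied by the free-60S ligand eIF6, signals an exposed interface.

2. Vary the chain. Apply one purification to lengths covering unfolded and folded states, and plot Hsp70 beside eIF6. Chain binding usually changes as sites appear and are buried. A level profile implicates a common feature, such as the ribosome or tag.

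3. Capture the contacts. Transfer the complexes to HEPES containing 100 mM KCl and magnesium, without arginine, and react them with 1 mM DSBU for one hour at 25 °C. Search the spectra against the chain, every ribosomal protein and all accompanying factors, since an omitted partner cannot be found.

4. Place both linked residues on a structure. Distinguish sites around the tunnel exit from interface sites such as the bridge protein eL24. Involvement of Hsp70's substrate-binding domain and lid suggests that the partner is held as a client.

5. Verify detectability. Unless the chain links to something else, such as uL29, its failure to link to Hsp70 says little.

Occupancy that changes with length, together with direct chain crosslinks, supports engagement. Invariant occupancy with solely ribosomal contacts should be reported as probable background, with no verdict on cotranslational binding.

Support for this account is narrow, and the role of subunit loss is inferred. It may not extend to intact 80S particles, and a contact can exist without yielding a crosslink. Milder isolation or in-cell measurement is needed to learn what Hsp70 does during translation.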